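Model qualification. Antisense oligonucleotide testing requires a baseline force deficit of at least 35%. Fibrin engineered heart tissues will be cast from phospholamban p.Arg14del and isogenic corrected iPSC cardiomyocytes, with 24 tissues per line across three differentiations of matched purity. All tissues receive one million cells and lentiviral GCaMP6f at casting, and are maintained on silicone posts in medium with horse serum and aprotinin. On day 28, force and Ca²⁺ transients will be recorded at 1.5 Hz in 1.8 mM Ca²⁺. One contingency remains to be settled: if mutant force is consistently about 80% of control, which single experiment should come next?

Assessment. Mutant force at 80% of control is a 20% deficit, well short of the required 35%. Sampling error or unequal cardiomyocyte content would explain this poorly, given a consistent result across 24 tissues per line, three purity-matched differentiations and an isogenic comparator. Further replication would probably just sharpen the same estimate.

Immaturity or insufficient stress is the conventional explanation, since phospholamban expression is low in young cardiomyocytes and the disease usually appears in adults. Longer culture or stiffer posts might widen the gap, as might recording at lower calcium. However, day 28 tissues paced at 1.5 Hz in 1.8 mM Ca²⁺ are already working under load in reasonable conditions, and escalating stress assumes that nothing in the preparation is protecting the mutant. Horse serum and aprotinin are weak candidates for such protection, as neither has an obvious selective action on phospholamban-dependent calcium handling.

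GCaMP6f has a much more direct connection. It is a calmodulin-based calcium-binding protein, expressed in the cytosol throughout the four weeks in which the phenotype develops. The mutation disturbs SERCA regulation, and if the resulting cytosolic calcium irregularities drive mitochondrial injury and weakness, an added buffer could partly relieve them. Control tissues would have no such injury to relieve and might even lose some force. Transducing both lines equally therefore does not cancel the effect, and because every tissue carries the sensor, the present design cannot detect it. Its magnitude depends on expression level, so partial rescue remains a risk rather than an established cause.

The next experiment should be to cast both lines with and without GCaMP6f from the same cell batches, comparing day 28 force by post deflection under otherwise unchanged conditions. Sensor-free tissues should receive a dose-matched GFP lentivirus to separate calcium binding from transduction. A deficit of at least 35% in that arm would qualify the sensor-free model. Confidence is moderately high that the gap will widen, and lower that it will clear the threshold.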